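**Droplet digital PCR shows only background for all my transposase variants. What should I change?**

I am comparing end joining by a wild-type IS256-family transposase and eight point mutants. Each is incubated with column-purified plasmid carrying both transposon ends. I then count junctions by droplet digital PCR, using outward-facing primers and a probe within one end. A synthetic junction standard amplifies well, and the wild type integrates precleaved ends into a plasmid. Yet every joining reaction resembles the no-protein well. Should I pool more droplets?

**Best answer**

First, cut your donor before it meets the transposase. Column-purified plasmid is mostly supercoiled, and an enzyme of this kind can integrate well into supercoiled targets while making no detectable junctions on supercoiled donor. More droplets will help little if the product is barely being made. The restriction digest often included in droplet PCR setup will not help either, because the joining reaction is over by then.

1. Digest the donor at a single backbone site, leaving both transposon ends and their flanks intact. Confirm complete cutting and purify the DNA.
2. Test the wild type on this linear donor, with an equal amount of supercoiled donor for comparison. Do this before trying other metals or temperatures.
3. Add a linear donor with only one end, and a reaction with inactive enzyme or no protein.
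4. Begin below 1 micromolar protein, since a few micromolar may aggregate. Choose the incubation from a time course.
5. Stop the reactions, then linearize the supercoiled sample so that template shape does not bias your counts. Run the droplet assay.
6. Check the product by ordinary PCR and a gel. Its length should equal both primer-to-end distances plus a short spacer, perhaps 6–8 base pairs.
7. Clone it and screen a few dozen colonies, since true junctions may be a minority. Match each sequenced spacer to the donor flanks. The end whose flank supplied it was attacked, and this can be either end.
8. If everything stays blank, repeat your integration check on the same aliquot, with supercoiled target and ends covering the full subterminal binding site.

Once the wild type gives confirmed junctions, compare the mutants on that donor form.

The evidence for this preference comes from one enzyme and endpoint PCR, so yours may differ. Your instrument is well suited to checking. Include relaxed circular donor as a third form to learn whether relaxation is enough or free DNA ends matter.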